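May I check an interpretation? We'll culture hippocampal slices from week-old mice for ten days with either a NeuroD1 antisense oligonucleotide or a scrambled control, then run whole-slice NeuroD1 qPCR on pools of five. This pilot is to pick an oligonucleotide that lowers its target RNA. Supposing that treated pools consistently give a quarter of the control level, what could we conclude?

Measuring a developmental marker in bulk cultured tissue can mislead when its level stands in for the number of cells being born. In these slices, NeuroD1 can stay near baseline for two weeks while granule cell production falls about 90%, perhaps because maturing cells keep expressing it.

That may well happen in your cultures, but your question concerns the RNA itself, so nothing is standing in for anything. Whichever cells make the transcript, qPCR measures how much remains. Normalise to your reference gene, compare with the scrambled pools from the same day, and conclude that treatment lowers slice NeuroD1 mRNA by about 75%. Go ahead with that oligonucleotide.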